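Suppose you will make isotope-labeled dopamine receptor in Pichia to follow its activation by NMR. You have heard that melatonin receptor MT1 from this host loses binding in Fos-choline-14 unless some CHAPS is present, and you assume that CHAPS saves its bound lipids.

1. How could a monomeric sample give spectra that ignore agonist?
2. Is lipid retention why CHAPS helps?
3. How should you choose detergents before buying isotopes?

1. Spectra come from inactive molecules as well as active ones. MT1 in Fos-choline-14 is monomeric but cannot bind. With 0.1% CHAPS its monomers bind, and with plenty it oligomerizes or aggregates.
2. That is plausible but unproven. Fos-choline-14 could be blocking the site, and the accompanying cholesteryl hemisuccinate might contribute to the rescue.
3. Test whether the recipe transfers, using unlabeled receptor. Extract with 0.25% Fos-choline-14/0.1% CHAPS and purify with 0.1% each, including cholesteryl hemisuccinate throughout. Compare zero CHAPS and high CHAPS (1%, then 0.5%). Commit isotopes to whichever maximizes ligand-binding monomer.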